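Split-read analysis is meant to confirm a tandem duplication by finding short reads that cross its junction. When none appears, the junction is often assumed to look just like the reference. Most such junctions are actually distinguishable, but yield few accurate reads, probably because they are difficult to sequence.

Melting analysis is meant to reveal which alleles a sample carries. A variant hidden beneath a primer can make a heterozygote resemble a homozygote, probably because one chromosome amplifies late. In each method, a sequence that is physically present contributes too little signal, and the deficit is given a genetic explanation.

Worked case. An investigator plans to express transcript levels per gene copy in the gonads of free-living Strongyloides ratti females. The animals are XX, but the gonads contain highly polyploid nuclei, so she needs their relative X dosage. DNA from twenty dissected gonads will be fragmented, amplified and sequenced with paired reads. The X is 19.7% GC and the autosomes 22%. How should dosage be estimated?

Copy number is here being inferred from yield, which also falls whenever a sequence passes badly through preparation. Like the junction or the hidden allele, the X could be fully present and thinly reported. She would conclude that it is under-replicated, and overstate expression per X copy.

Amplified libraries from XX larvae can give an X:autosome ratio of about 0.68, a deficit that would suggest males in a pool and would inflate her per-copy values by nearly half. The X's lower GC content is the probable cause. The effect is not consistent between laboratories, so the XX baseline must be checked locally. She should prepare replicate libraries from infective larvae, all XX, at the gonad samples' DNA input, with identical polymerase, cycle number, platform and filters. Relative dosage is the gonad ratio divided by the larval ratio, and should be stable across GC bins and X scaffolds before she uses it.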